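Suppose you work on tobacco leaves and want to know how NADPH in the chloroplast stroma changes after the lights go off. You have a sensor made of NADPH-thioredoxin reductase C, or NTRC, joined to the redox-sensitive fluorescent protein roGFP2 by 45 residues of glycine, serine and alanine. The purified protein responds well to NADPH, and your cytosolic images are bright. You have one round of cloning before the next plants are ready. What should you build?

Most of you would add a transit peptide and leave the rest alone. But a linker that works in the test tube and the cytosol can prevent organelle targeting. With 45 residues, this sensor fails to accumulate in chloroplasts or mitochondria. With 30, it reaches both and responds to NADPH just as well. So your first decision is to shorten the linker.

Build it in this order: the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker, and roGFP2. Alongside it, order the 45-residue version with the same transit peptide. Stronger targeting peptides and new linker compositions are untested extras.

Next, image both against a chloroplast marker. A diffuse cytosolic glow points to a targeting problem. Darkness is harder to read, because it could also mean poor expression or degradation. If you need proof that the protein is inside, use protease protection.

Keep a variant that both localizes and senses, and make its inactive control with the same linker by changing all four NTRC active-site cysteines to serines. Will a response to dithiothreitol and peroxide prove sensing? No, because roGFP2 responds to those even in the inactive mutant. Give NADPH to the purified dimer, since the monomer is unresponsive, and perturb NADPH supply in the cells.

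Then calibrate the 405/488 nm excitation ratio by fully reducing and oxidizing the sensor inside the chloroplasts. Follow untreated samples for the same length of time to reveal any drift.

Please don't write down thirty as a law. The evidence is qualitative and covers one sensor and two linkers. We don't know the mechanism, and length has not been separated from exact sequence. With a different sensor, compare two or three lengths, because cutting too much could hinder contact between the domains.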